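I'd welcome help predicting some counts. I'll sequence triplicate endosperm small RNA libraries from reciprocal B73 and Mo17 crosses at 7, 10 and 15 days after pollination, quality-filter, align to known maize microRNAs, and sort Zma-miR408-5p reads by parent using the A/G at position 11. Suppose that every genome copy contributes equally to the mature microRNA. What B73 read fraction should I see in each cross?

Endosperm is triploid, with two maternal genomes and one paternal genome. Equal output per copy therefore gives two-thirds B73 reads when B73 is the mother and one-third when Mo17 is the mother.

The counts could shift if the method favoured one allele. Ligation bias depends on the RNA's ends and folding, so a single central substitution will usually have a modest effect. Alignment matters only if you discard or penalise the variant missing from the reference, which you avoid by including both sequences. Any remaining preference would favour the same allele in both crosses, whereas parental dosage reverses, so your design separates them. For example, a 20% advantage for B73 would give roughly 71% and 38%, leaving the fourfold difference in B73:Mo17 ratios between the crosses intact.

The dosage prediction holds. At 7, 10 and 15 days alike, expect about 67% B73 reads in B73 × Mo17 and 33% in Mo17 × B73, with the female written first and some sampling scatter among replicates.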